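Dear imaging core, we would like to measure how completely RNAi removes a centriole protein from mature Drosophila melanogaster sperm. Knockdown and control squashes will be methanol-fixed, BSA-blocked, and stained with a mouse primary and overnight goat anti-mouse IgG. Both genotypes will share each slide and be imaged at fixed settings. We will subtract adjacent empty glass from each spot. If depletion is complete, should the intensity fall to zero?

Variation between slides is the usual concern in such comparisons, but mounting the genotypes together takes care of it. I am less comfortable with estimating background somewhere other than the structure being measured. Any probe that the structure itself attracts survives that subtraction and gets counted as target.

In these sperm, most goat and donkey IgG secondaries bind at or beside the centriole even when the primary is omitted. Nobody knows why. Expect your intensities to level off above zero, so that an excellent knockdown could look partial and you might discard a useful RNAi line.

Please replace the goat reagent with an anti-mouse VHH nanobody or a chicken IgY secondary. Both types have left this region unlabeled, although the evidence covers few products. Before booking a full session, apply the new secondary alone to mature sperm of both genotypes, with your intended incubation and settings, and find a dilution at which the nuclear base is blank. Don't substitute spermatocytes, which can look clean regardless. Finally, your primary is itself a mammalian antibody, so run matched nonimmune mouse IgG before interpreting any remaining spot as surviving protein.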